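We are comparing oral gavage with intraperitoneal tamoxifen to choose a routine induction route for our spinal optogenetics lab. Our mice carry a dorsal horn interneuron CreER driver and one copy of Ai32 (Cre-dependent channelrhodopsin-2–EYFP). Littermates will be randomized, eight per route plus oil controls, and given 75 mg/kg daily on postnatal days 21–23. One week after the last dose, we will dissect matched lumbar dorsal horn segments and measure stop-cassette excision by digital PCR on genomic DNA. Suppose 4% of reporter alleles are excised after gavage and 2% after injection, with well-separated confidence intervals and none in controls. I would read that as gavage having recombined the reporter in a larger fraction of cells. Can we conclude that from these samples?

The measured quantity is the fraction of reporter alleles excised, while the claim concerns the fraction of cells recombined. With one Ai32 copy, each diploid nucleus contributes one allele, either excised or intact. The two fractions therefore correspond, regardless of how strongly any cell expresses channelrhodopsin–EYFP.

The next issue is whether anything else could produce the difference. CreER can act without tamoxifen, and the reporter can recombine in the germline, but the oil controls show no excision and littermates are randomized. Cre also releases the stop cassette as a circle that may persist in nondividing neurons. This would not affect detection of the recombined junction, and in an assay of cassette loss it would cause undercounting in both groups.

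Tamoxifen also acts on estrogen receptors, and intraperitoneal oil can cause inflammation, so route might alter the number of glial or immune cells in the denominator. However, diluting 4% to 2% would require doubling the total cell count of the dorsal horn, which is not a credible result of peritoneal irritation. Selective loss would require about half the recombined cells to die after one route, although both groups express the same channel and no optical stimulation is planned. Dissection could shift the denominator too, but segments are matched, and random variation is reflected in the spread among eight animals per route.

Oil can also act as a depot, prolonging exposure. A week allows most induction to finish, and differences in absorption are part of the route effect being compared. Finally, the denominator includes cells that never express the driver, so the percentages do not give efficiency within the targeted interneurons, but the proposed claim does not require that.

The conclusion therefore holds. At this dose and sampling time, such results would show that gavage recombined the reporter in a larger fraction of dorsal horn cells, approximately twice as large.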